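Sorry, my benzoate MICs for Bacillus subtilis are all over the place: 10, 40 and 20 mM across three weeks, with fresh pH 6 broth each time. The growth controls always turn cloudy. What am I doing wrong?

Possibly very little, since all three results are within one twofold dilution of 20 mM, which is ordinary MIC scatter. To tighten them, check these in order:

1. Small pH differences matter most, because 0.3 units roughly doubles or halves the active, undissociated acid. Buffer with 100 mM MES and check the pH after autoclaving and adding benzoate.

2. Inoculum differences won't show in cloudy controls. Use about 5 × 10^5 CFU/mL from an exponential culture, avoiding spores.

3. Benzoate slows growth, so later readings give higher MICs. Fix the time, say 18 hours, and the OD cutoff.

Next, test three independent cultures in one broth batch, using 5 mM steps. If they agree, make enough broth for the whole study. If scatter persists, fit an IC50 from growth rates.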